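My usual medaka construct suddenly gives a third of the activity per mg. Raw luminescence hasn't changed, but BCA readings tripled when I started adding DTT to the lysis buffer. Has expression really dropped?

Almost certainly not. DTT reduces the copper in the BCA reagent just as protein does, so it inflates your protein reading. Unchanged luminescence divided by a tripled reading gives exactly the third you are seeing.

To confirm it, run lysis buffer alone, with and without DTT, through the BCA assay. The DTT well should turn purple with no protein present. If it unexpectedly stays green, remake your standards and measure an old and a new extract together.

The easiest fix is a Bradford assay, which tolerates the usual DTT concentrations. Use a detergent-compatible version if your buffer contains much Triton or NP-40, and make the standards in the same buffer. You could also use a reducing-agent-compatible BCA kit, or lyse without DTT, set aside a protein aliquot, and then add DTT to the rest. Subtracting a DTT blank is unreliable because the interference changes as DTT oxidizes.

You can rescue the affected experiments by remeasuring leftover extract. Include some older samples, since Bradford and BCA values aren't interchangeable. If none is left, compare luminescence per embryo, provided the stage and extraction volumes matched. That is often the better measure in medaka eggs anyway, because much of the total protein is yolk.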